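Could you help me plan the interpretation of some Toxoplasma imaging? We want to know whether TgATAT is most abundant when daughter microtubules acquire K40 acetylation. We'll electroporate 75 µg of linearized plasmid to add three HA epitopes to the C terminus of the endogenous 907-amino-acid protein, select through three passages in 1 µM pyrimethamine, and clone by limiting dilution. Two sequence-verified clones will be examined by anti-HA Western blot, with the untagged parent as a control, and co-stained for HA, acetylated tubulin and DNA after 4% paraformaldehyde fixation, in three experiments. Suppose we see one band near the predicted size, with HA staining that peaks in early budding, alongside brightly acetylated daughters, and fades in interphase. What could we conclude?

Tagging the endogenous gene keeps TgATAT under its own promoter, so HA staining is a reasonable measure of when the protein is present. A single band near the predicted size, roughly 100 kDa and absent from the parent, supports detection of the full-length fusion. Agreement between two verified clones makes a clonal peculiarity unlikely.

One might wonder whether the C-terminal tag impairs the enzyme and so disturbs the acetylation you are using as a landmark. Three HA epitopes add only about 3–4 kDa, however, and your images address the point directly. Toxoplasma is haploid, so the tagged allele is the only copy in these clones, yet their daughters are brightly acetylated. A seriously disabled enzyme should give weak or absent staining. A modest change in catalytic rate could go unnoticed, but would not readily create a peak of protein in early budding followed by a fall in interphase.

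The timing comparison is also made within the same parasites, with DNA and daughter morphology indicating the stage, so it does not depend on synchronising separate cultures.

You could conclude that TgATAT abundance, as measured by immunofluorescence, varies through the cell cycle and peaks in early budding, when daughter microtubules acquire K40 acetylation. This is the timing expected of an enzyme that acetylates the newly assembled daughter cytoskeleton.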